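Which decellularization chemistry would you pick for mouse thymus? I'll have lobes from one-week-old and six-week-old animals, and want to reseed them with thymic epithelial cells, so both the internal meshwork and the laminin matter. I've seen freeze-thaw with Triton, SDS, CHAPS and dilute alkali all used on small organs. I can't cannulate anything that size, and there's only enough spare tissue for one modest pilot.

I'd pick freeze-thaw with Triton, which generally spares laminin better than SDS or alkali and works by immersion at this size.

1. Freeze at -80°C and thaw two or three times, then nick the capsule.
2. Rock gently in 0.5 to 1% Triton X-100 at 4°C, starting with 12 hours for young lobes and 24 for older ones.
3. Rinse and treat with DNase I, about 50 U/mL with magnesium and calcium, for two hours at 37°C, because thymus releases abundant DNA.
4. Wash in several changes of sterile PBS over two days.

For the pilot, give each animal's other lobe 8 mM CHAPS instead of Triton, then compare central sections for DAPI and laminin. If both leave cellular cores, halve the lobes or add an hour in 0.1% SDS.

Immature matrix can collapse without its cells. If the one-week lobes do, try crosslinking before freezing (5 mM EDC in 0.1 M MES, pH 4.7, five minutes, then rinse). This is untested in thymus or with detergents, so recheck shape and cell removal.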